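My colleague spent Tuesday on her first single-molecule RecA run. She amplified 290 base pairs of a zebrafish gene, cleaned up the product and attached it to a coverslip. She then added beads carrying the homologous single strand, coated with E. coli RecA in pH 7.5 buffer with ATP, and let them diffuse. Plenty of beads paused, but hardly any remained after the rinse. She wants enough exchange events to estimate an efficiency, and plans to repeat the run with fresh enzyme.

She should change the target first. Short, fully paired DNA on a surface barely exchanges in this force-free assay at pH 7.5, even with healthy RecA. She should pair the anchored 290-nucleotide strand with only a central 214-nucleotide partner, leaving 38 bases at each end that complement the invader, and gel-purify the hybrid. Roughly one encounter in seven should then survive rinsing. That estimate has limited support, so she should check it alongside a RecA-free chamber, where capture should be rare. If she needs blunt ends, she should use pH 6.5 and record three times as many encounters.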